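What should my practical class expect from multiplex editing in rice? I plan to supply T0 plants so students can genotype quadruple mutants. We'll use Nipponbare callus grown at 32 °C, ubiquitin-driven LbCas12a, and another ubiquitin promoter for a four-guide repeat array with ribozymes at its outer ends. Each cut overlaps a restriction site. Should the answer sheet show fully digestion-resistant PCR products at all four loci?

Many people would worry about Cas12a's weak activity in the cold, but your 32 °C culture takes care of that.

The less obvious assumption is that a stripped-down design will match a fuller one because it retains every function that seems necessary. That only establishes that it can work. Efficiency belongs to the complete construct and may be much lower than the parts suggest.

Your stripped-down element is the array, which depends on Cas12a for its internal cuts. In stable rice it can leave a majority of plants with at least one intact allele. Students would then see cleaved bands where your sheet shows none, and might blame contamination.

For nearly uniform quadruple mutants, use a dedicated Pol II guide cassette together with hammerhead and HDV ribozymes around each crRNA. Neither measure does it alone, and why is still an open question. In practice, leave your promoters as they are and replace the array with four hammerhead-crRNA-HDV units in tandem.

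Experience elsewhere is mixed, so check before term with 30 or more independent lines of each design, keeping the spacers constant. Confirm the digests by amplicon sequencing, and write the answer sheet from those genotypes.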